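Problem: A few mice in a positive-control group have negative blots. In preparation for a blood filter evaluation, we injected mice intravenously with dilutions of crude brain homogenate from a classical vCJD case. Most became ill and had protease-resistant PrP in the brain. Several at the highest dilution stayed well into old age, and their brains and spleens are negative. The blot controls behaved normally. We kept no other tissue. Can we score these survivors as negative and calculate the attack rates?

Yes, score them as negative. The time to distrust such blots is after intravenous exposure to vCJD or BSE blood products, especially plasma. Those recipients can carry PrP deposits visible only on immunostained spinal cord, even while looking healthy, or can fall ill with no detectable abnormal PrP. An otherwise negative mouse without cord histology would then be indeterminate.

Your mice received crude brain homogenate from a classical case, for which standard brain testing is adequate. Some survivors are expected as the dose falls, and there is no reason to repeat the experiment to obtain cords.

At each dilution, divide the number of brain-positive mice by the number that could be assessed, and give a binomial confidence interval. Handle early deaths from unrelated causes by the rule in your protocol. Report the survivors as having no infection detected, stating the tissues tested and the length of observation. Then choose the positive-control dose from those attack rates as you normally would.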